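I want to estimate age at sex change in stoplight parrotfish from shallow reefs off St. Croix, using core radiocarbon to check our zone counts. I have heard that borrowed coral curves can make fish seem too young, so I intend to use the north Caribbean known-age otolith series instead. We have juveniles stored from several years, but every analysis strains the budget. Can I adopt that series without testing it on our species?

No, spend a few analyses on those juveniles first. The effect is real: north Caribbean red hind mostly read below south Florida and east Puerto Rico coral, and matching the Florida curve in the 1990s takes roughly two years off their ages. The regional otolith series supports ages to about 15 to 20 years in shallow-water red hind, white grunt and mutton snapper. That makes it a promising choice for parrotfish, provided their young record the same signal.

Start by confirming that your fish grow up in shallow reef water, since nurseries that are deep, estuarine or affected by upwelling can differ in Δ14C. Then choose about 8 to 10 known-age samples across the adults' birth years, using age-0 otoliths and filling gaps with archived adult edges if you can get them. Assign each the middle of its growth period.

See whether the juveniles land inside the series' 95% prediction intervals. Also convert the mean residual and its confidence limits to years by dividing by the absolute slope, and look for drift over time.

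Adopt the series if the juveniles fit and the offset holds steady within about a year. If they fail, make a parrotfish series of your own the next attempt.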